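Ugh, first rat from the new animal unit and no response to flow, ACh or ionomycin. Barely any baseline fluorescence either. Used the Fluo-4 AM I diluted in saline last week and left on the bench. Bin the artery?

Don't bin it yet, because the dye is by far the likeliest culprit. Fluo-4 AM hydrolyses in saline, and after a week on the bench little will be left in a form that can enter cells. A dim baseline with no ionomycin response fits failed loading, so there's no reason to blame the new unit.

Wash the artery several times in fresh physiological saline, with 0.1% BSA in the first washes to help remove the ionomycin. Dilute a good DMSO stock to 5 µM Fluo-4 AM with 0.02% Pluronic F-127, and load for 30 minutes at 37°C in the dark. Rinse, allow 15 to 20 minutes for de-esterification, then try flow followed by 1 µM ACh. Ionomycin washes out poorly and may have injured the cells, so use an unexposed segment if you have one, and treat the exposed piece as a loading check only.

If it stays dark, put a fluorescent slide or a drop of fluorescein under the objective to check the light path, then refocus just above the autofluorescent internal elastic lamina. If the optics are fine, either the endothelium has been rubbed off or the DMSO stock has also gone. Ten minutes in Hoechst will separate these. Oval endothelial nuclei lying along the vessel mean you should open new dye, while seeing only thin, transverse smooth muscle nuclei means you need another segment, kept clear of forceps and air bubbles.

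If it comes up uniformly bright but ignores ACh, the cells are probably calcium-loaded from the ionomycin. That's the time to bin it, and to clean the chamber and tubing thoroughly before the next prep.

For next time, keep single-use aliquots at 1 to 5 mM in anhydrous DMSO, dark and desiccated at −20°C, and dilute just before loading.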